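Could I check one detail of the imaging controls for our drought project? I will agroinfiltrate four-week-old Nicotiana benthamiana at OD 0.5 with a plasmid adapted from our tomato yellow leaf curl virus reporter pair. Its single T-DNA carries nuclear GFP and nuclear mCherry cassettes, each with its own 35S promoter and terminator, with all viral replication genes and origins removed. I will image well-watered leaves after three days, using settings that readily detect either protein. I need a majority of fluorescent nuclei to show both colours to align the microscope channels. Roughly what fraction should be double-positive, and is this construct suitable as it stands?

What matters most for your alignment is whether the two colours reach a cell together. With reporters on separate T-DNAs, that would depend on how often each cell received both. Yours share one T-DNA, so every intact transfer delivers both cassettes. Transfers can be truncated, leaving an occasional copy with only one working reporter, but at OD 0.5 many cells in N. benthamiana receive several copies, which tends to cover such losses.

The viral ancestry deserves a moment, because replicating geminiviral reporters can compete or amplify unevenly, allowing one to dominate a nucleus. That requires replication, though, and you have removed both the replication genes and the origins. What remains should behave as an ordinary binary expression vector, whatever the parent pair did.

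I also considered the repeated 35S promoters. Repeats can encourage recombination or silencing, but two 35S cassettes on one T-DNA are routinely workable, and three days is within the usual window of strong transient expression. Separate terminators limit read-through. The cassettes may give unequal brightness, and mCherry may mature somewhat more slowly, but by then both proteins should have accumulated, and your settings readily detect either. Channel alignment needs matching positions in the two images, so unequal intensity does little harm.

Finally, these leaves are well watered, so drought effects on expression do not apply to this control. Patchy infiltration could reduce the number of fluorescent nuclei, but it would scarcely affect the proportion of those showing both colours. Since both proteins are nuclear, you will also have compact objects that are easy to distinguish from chloroplast autofluorescence.

Expect roughly 90% or more of the fluorescent nuclei to be double-positive. That figure is an estimate, but I am very confident you will have the majority you need. The construct is suitable as it stands, so go ahead with the infiltration and day-three imaging.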